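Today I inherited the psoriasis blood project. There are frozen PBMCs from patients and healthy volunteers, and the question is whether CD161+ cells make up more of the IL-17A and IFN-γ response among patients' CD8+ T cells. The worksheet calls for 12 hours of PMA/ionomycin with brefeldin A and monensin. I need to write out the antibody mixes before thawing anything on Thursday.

CD161 becomes scarce on the surface after this much stimulation, yet some remains detectable once cells are permeabilized, probably because it was internalized. If I treat it as an ordinary surface marker, I will call real CD161+ responders negative in both groups.

So it belongs in my cytokine mix. I'll do viability, CD3 and CD8 first, followed by Foxp3 fixation, permeabilization and Fc block. Next come DX12, which still detects fixed CD161, and both cytokine antibodies, for 30 minutes at 4°C in permeabilization buffer. I'll wash twice in that buffer and draw gates from permeabilized fluorescence-minus-one tubes. Per cytokine, I want CD161+ CD8+ producers over total CD8+ producers.

How much will I get back? There is little evidence to go on, so I'll stain a few donors both ways, alongside identically handled unstimulated cells. I expect the stimulated-to-unstimulated ratio of CD161+ frequencies to sit closer to one with the later stain.

I must label the result surface plus intracellular CD161. The inhibitors could trap new protein, so claims about expression before activation would require sorting first.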